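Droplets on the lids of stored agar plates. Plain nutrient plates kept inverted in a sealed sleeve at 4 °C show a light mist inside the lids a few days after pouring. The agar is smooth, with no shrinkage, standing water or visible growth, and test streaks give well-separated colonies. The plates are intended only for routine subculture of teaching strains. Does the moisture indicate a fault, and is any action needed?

No, a light mist is normal condensation, and the plates are fine to use. Water evaporates from the agar and settles on the lid as the refrigerator temperature cycles. Smooth agar, no growth and well-separated colonies show that it is doing no harm.

Keep storing them inverted and sealed. Before use, let the plates you need reach room temperature, and incubate them inverted as usual. If a later batch is wet enough for colonies to run together, dry the plates with the lids ajar in a clean cabinet for 15 to 30 minutes. Pouring at about 50 °C and leaving plates on the bench overnight before bagging will also reduce the mist.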